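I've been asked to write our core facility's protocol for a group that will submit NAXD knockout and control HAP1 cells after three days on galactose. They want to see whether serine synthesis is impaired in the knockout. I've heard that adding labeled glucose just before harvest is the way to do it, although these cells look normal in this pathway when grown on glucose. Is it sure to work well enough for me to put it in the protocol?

Yes, for these cells and this comparison. A 10- or 30-minute [U-¹³C₆]glucose pulse labels 3-phosphoglycerate well and similarly in both lines, and the knockout labels phosphoserine and serine less. Growth on glucose masks the block, but the pulse exposes it, with better precursor labeling than a day of glutamine tracer gives. The best dose is still unsettled, so I'll pilot that. My protocol will say to spike the existing galactose medium, harvest at those times, and report corrected M+3 over the sum of M+0 through M+3 for each metabolite.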